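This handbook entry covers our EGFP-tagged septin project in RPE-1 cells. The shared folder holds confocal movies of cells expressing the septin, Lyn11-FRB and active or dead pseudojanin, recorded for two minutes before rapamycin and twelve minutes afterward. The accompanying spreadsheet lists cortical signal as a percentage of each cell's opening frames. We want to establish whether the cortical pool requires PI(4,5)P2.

These traces come from cells that have been making Lyn11-FRB for hours. Any septin displaced by the anchor left before recording, in both enzyme groups, and percentage scaling conceals the loss. Whether septins suffer this interference needs checking.

1. Image untreated cells expressing septin alone, septin with anchor, and the full set. Equalize expression, DNA load and timing so that differences reflect the constructs.
2. Compare raw L = 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. This is the decisive step, because it preserves baseline differences.
3. Measure free EGFP separately, because even total release leaves a normalized signal of 100 × L(EGFP)/L(baseline).
4. Reduce the anchor if it lowers L. Recheck both baseline and reporter release, since less anchor may weaken depletion.
5. Follow weak responses with roughly 14 hours of constitutively active 5-phosphatase IV, because it needs no anchor. Include inactive-enzyme and septin-only wells.
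6. Record loss specific to active enzyme as support for lipid dependence. Avoid claiming direct binding, because long depletion can act indirectly.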